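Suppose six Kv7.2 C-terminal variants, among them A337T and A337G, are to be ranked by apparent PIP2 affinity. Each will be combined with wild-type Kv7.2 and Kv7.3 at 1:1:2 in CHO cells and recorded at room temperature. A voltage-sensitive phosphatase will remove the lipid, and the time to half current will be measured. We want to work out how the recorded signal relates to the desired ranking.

A quick ranking by half-time would place both A337 variants above wild type, although both need more PIP2. The reason that half-time is insufficient follows from what the amplifier records.

At a fixed voltage, I = N × i × Po, where N is channel number, i is single-channel current and Po is open probability. With N and i constant during a pulse, normalization gives I(t)/I(0) = Po(t)/Po(0). The starting level has been divided out, so a poorly activated channel and a fully activated one both begin at 1.

The remaining curve depends on how fast PIP2 falls, how much the channel needs, and how quickly the channel follows. Half-time tracks requirement only if the other two are comparable. Slower lipid exchange or a slower conformational change might account for the A337 behavior, though both remain conjecture.

We therefore need to probe requirement independently. A channel short of PIP2 has room to increase Po when given more, which leads to these steps.

1. Measure I divided by capacitance at +40 mV for every construct, with and without the PIP2-synthesizing enzyme PIP5K. Wild type must rise for the test to be informative.
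2. Compare the densities. Taking basal wild type as 1, expect it to reach about 1.5. Expect the A337 mixtures to begin near 0.4 and roughly quadruple, erasing the deficit.
3. Activate the phosphatase at +100 mV for 10 seconds, then record at −20 mV for 30 seconds. Extract decay and recovery individually.
4. Compare the two kinds of evidence. Slow decay with normal density and little rescue fits tighter binding. Low density with weak rescue calls for checking N and i, meaning trafficking and conduction.

Rescue establishes a functional need without measuring binding, and N could change during prolonged PIP5K expression. An apparent affinity order requires PIP2 analogues applied to excised patches. Until then, remove any slow variant that starts low and catches up from the ranking, and describe it as needing more PIP2 with a slowed response.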